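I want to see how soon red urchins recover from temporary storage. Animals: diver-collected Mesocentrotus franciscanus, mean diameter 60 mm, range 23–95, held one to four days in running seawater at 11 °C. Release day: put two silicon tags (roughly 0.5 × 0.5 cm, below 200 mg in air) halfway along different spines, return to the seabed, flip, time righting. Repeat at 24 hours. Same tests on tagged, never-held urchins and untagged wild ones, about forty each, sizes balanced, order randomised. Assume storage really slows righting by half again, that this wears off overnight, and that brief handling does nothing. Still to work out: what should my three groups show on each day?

On release day, the stored urchins should take about 1.5 times as long to right as either control group, and the tagged never-held and untagged wild animals should be about equal. At 24 hours, all three groups should be about equal. If the controls took two minutes, for illustration, the stored animals would take three minutes on release and two the next day.

Could the tags themselves slow righting? They would have to add an appreciable load or block a good share of the spines and tube feet. Together they weigh under 0.4 g in air, against very roughly 100 g for a 60 mm urchin, so they add less than about half a percent to its mass. The proportion rises to several percent at most for the smallest animals, but those are the tail of the range and sizes are balanced. The tags also occupy only two of many spines, and the tube feet that do much of the pulling remain free. I don't expect a noticeable shift in the group averages.

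Both stored and never-held tagged animals carry the same load anyway, so tagging would not create a gap between them that closes overnight. That comparison measures storage, while tagged never-held against untagged wild animals would reveal any cost of tagging.

Righting times vary considerably among individuals and with size, but about forty per group should be enough to show a 50% slowing. I'll compare log righting times with diameter as a covariate, judging the stored group against controls tested on the same day, since surge or temperature could shift everyone together.

The ratio of stored to control times should thus fall from about 1.5 to about 1.0. With these two time points, that would mean righting recovers within 24 hours of release.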